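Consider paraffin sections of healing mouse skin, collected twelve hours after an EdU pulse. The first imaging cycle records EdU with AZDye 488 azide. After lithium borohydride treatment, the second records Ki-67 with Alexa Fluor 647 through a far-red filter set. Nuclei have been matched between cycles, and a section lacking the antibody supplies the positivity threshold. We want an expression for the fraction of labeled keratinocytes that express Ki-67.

Divide the number of double-positive keratinocytes by the number of EdU-positive keratinocytes, as usual. To see why, write a nucleus's second-cycle intensity as

I = background + antibody signal + r × E,

where E is its pre-bleach EdU signal in that channel and r is the fraction surviving treatment. Clicked AZDye 488 resists borohydride, so the last term would create false positives if Ki-67 were subsequently imaged in green. Here Ki-67 is recorded in far-red, where E is effectively zero. The term vanishes regardless of r, and ordinary thresholding gives the required count.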